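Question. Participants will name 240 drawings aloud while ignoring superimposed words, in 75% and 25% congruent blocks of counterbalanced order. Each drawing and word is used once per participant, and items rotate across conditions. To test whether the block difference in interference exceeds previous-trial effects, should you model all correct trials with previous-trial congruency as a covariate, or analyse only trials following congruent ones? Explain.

Model answer. Practice is the obvious worry, but counterbalancing spreads it across block types.

Blocks with different compositions can also have different histories, and history that affects speed can masquerade as control. In ordinary Stroop tasks, a recurring word retrieves its last response, even from several trials earlier. Matches especially favour congruent trials in mostly congruent blocks, which can create the whole interaction despite previous-trial adjustment. Results across labs are mixed, so such designs need checking.

That process requires an earlier occurrence, however, and here no word has one. There is no response match to code. Choose the first analysis, since the second discards about three quarters of the mostly incongruent block. Fit congruency by block type, add current by previous congruency, and report the block interaction with its confidence interval.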